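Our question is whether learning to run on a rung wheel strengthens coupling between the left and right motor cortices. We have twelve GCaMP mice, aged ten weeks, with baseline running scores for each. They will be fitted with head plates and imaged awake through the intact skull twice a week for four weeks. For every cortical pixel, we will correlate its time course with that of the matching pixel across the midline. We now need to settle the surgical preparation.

Each value in the map is r = corr[S(x, y, t), S(−x, y, t)], where S is fluorescence and x is distance from the midline. Both signals must cross bone, adhesive, and glass, and blocking either invalidates r. If a fraction f of the field is obscured, up to 2f of the map is lost. Averaging more frames cannot restore it.

The priority is therefore an adhesive layer without blind patches. Cyanoacrylate and methacrylate cements harden on their own, trapping bubbles and developing drying flaws when it is too late to intervene. Norland Optical Adhesive 61 (NOA61) stays liquid until exposed to UV, so inspection and repair can come first. The procedure follows from this.

1. Clean and dry the skull without chemical clearing. EDTA brings no measurable gain in vessel visibility, and the clarity from urea and detergent usually fades within weeks.
2. Glue the plate around both hemispheres, keeping the field free of glue. Allow ten minutes so the adhesives cannot mix.
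3. Put a little NOA61 in the center. A flooded well clings to the rim and lies unevenly.
4. Remove bubbles, lower a coverslip 10 mm across and 0.15 mm thick, and fill through the edge gaps, keeping its top clean.
5. Under magnification, remove every remaining bubble. This step provides the main benefit.
6. Shield the eyes and cure at 310–330 nm for two to five minutes. Establish the time on a spare drop, because curing produces heat.
7. Cap the glass, cement around the plate, and recap after each session.

Support is limited to about a month in young adults, and other labs' results vary, so verify your windows on surgery day and weekly. Divide the artifact area, which is black in speckle flow maps, by window area. Separately, mask the rim and artifacts in 530 nm images, apply Otsu thresholding, and follow the percentage of vessel pixels. Omit obscured pixels and their partners when computing r.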